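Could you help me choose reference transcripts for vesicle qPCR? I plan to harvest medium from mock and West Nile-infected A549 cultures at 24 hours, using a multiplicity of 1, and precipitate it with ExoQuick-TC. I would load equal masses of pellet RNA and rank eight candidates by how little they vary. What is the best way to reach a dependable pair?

Digest the medium with RNase A while heating it, and rank your candidates only in pellets that test free of viral RNA. Otherwise your infected samples will contain viral RNA that counts towards the mass you load, which could make a steady transcript seem to change. Heating without the enzyme removes detectable infectivity but leaves some of that RNA.

Add RNase A at 1 U/mL to clarified medium, hold it at 56°C for 30 minutes, spin at 3,000 × g for 15 minutes at 4°C, and precipitate the supernatant. Handle mocks identically, and keep containment until a plaque assay confirms inactivation. For at least one strain in your system, this takes viral RNA below detection by endpoint RT-PCR.

Host RNA remains, although its recovery is unknown, and a transcript depleted equally everywhere would still look stable. So compare your best candidates in RNase-treated halves of one harvest, one heated and one kept at 37°C and still infectious, normalising to a spike-in added at lysis. Choose the pair that holds steady across both infection and heating.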